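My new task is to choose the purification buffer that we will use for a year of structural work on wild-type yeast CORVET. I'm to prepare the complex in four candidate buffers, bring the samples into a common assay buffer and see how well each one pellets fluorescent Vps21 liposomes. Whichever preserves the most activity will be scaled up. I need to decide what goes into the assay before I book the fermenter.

The usual shortcut would be to borrow our low-PI3P HOPS liposomes, but active CORVET can score near background on those. I could end up ranking noise or rejecting four good buffers. Unlike HOPS, CORVET tethers efficiently only with plenty of PI3P in a suitable background.

So the membrane comes first. I'll use 10 mol% PI3P, with the balance in mol% being dilinoleoyl PC 37.6, dilinoleoyl PE 18, soy PI 18, dilinoleoyl PS 4.4, dilinoleoyl PA 2, ergosterol 8, dipalmitoyl CDP-diacylglycerol 1 and fluorescent PE 1. Neither a palmitoyl-oleoyl version nor dilinoleoyl PC/PE alone will do, even at that PI3P level.

One batch of 100 nm liposomes, with one prenylated Vps21-GTP per 1,000 lipids, will serve all four samples. Replicate reactions will contain 100 nM complex and 0.17 mM lipid, kept at 27 °C for 10 minutes. Should everything be flat, I'll check the lipids, Rab loading and complex integrity. Otherwise, I'll choose the buffer whose sample tethers most clearly above both its buffer-only and Vps21-free controls.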